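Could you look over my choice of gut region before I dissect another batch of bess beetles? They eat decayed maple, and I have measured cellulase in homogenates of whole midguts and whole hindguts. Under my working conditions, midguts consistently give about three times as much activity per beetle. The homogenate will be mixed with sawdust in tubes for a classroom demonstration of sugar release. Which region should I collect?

Your numbers come from grinding tissue and contents together, which pools the enzymes of both. That can distort a comparison of digestion inside a living beetle, where swallowed wood probably never contacts the midgut wall's enzymes. Your sawdust, however, will meet the homogenate itself, so enzymes freed from the wall count just as much as the rest.

Collect whole midguts and prepare them exactly as before. Keep the extract cold, and run the demonstration with extract-only and sawdust-only blanks. Your existing comparison measures the preparation you will actually use.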